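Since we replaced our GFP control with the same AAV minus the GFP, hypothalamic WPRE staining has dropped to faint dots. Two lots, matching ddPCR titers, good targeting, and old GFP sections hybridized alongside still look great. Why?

Most likely, removing GFP changed the RNA your probe detects, while delivery stayed the same. A coding transcript fills the cell, whereas one without an open reading frame tends to give faint dots, probably because it stays in the nucleus or is quickly degraded, even with WPRE present. Stray short reading frames can also trigger nonsense-mediated decay. Two matching lots and good staining on the old sections argue strongly against a bad prep or failed hybridization. Some dots may also be the vector genomes themselves, particularly if they're nuclear.

Using a nuclear counterstain and a threshold set against uninjected tissue to catch single dots, outline the territory containing labeled cells. Spread similar to GFP's is consistent with good delivery.

A less likely possibility is that the deletion also damaged the promoter, intron or polyadenylation signal. Both lots would share that defect if they came from one plasmid, and ddPCR wouldn't reveal it. Sequence the whole plasmid, check the ITRs, and reclone if needed.

The most direct test is to measure vector DNA and WPRE RNA in hypothalamic punches from about three mice per vector, using DNase and no-RT controls for the RNA. Similar DNA with much less RNA confirms an expression difference, while low DNA points back to packaging or delivery. If you only have sections, RNase and DNase pretreatment of neighboring slides will show what the dots are.

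Don't raise the dose to match the old staining, since that would unmatch your capsid load and could cause gliosis. Verify delivery by spread and vector DNA, or, if you need a control with comparable expression, use a nonfluorescent GFP point mutant with an intact reading frame.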